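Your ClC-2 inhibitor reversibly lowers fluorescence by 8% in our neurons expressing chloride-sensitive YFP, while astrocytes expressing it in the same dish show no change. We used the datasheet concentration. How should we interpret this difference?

The likeliest reading is a small chloride rise in the neurons, since chloride quenches YFP and ClC-2 can provide an exit route when cells are chloride loaded. The inhibitor might also depolarize them, driving chloride in through other routes. However, slight acidification could give the same 8%, and the datasheet concentration doesn't guarantee selectivity in your preparation.

Reversibility argues against bleaching, and the unchanged astrocytes argue against an optical artefact. They aren't a true negative control, though. Astrocytes can express ClC-2, but may have little active channel in culture or enough resting chloride to blunt the sensor's response.

First, repeat with gluconate replacing all but about 8 mM external chloride. Losing the quench supports a real chloride rise. Check pH with BCECF in untransfected sister cultures, alongside a matched vehicle control. If pH holds steady, repeat the YFP experiment in normal saline with 1 µM TTX and 10 µM gabazine. Losing the effect would suggest that it depends on firing or GABA-mediated chloride loading. If you can patch, use gramicidin to see whether the inhibitor depolarizes neurons above their chloride reversal potential, favouring influx. Then try concentrations from threefold lower to threefold higher, looking for saturation.

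The decisive test is whether ClC-2 knockdown abolishes the response. Until then, describe it as a reversible neuronal quench consistent with chloride accumulation, and calibrate before converting it to millimolar.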